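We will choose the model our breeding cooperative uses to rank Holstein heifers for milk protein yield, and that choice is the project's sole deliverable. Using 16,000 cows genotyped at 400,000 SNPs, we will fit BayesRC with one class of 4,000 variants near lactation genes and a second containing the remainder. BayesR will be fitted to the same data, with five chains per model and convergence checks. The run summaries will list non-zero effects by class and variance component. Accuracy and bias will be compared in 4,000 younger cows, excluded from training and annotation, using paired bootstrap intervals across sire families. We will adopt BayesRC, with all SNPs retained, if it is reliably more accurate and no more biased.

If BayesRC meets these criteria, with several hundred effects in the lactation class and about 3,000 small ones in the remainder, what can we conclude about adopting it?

The cooperative needs a ranking of heifers, so the relevant evidence is how well each model predicts animals it has not seen. The 4,000 younger cows supply that evidence, and predicting a younger group from an older one closely matches the intended use.

The roughly 3,000 effects outside the lactation class might seem to undermine the annotation. However, they come from 396,000 variants, a rate below one percent, whereas several hundred out of 4,000 is a much higher rate. Protein yield is highly polygenic, and many small effects elsewhere are expected. BayesRC allows for this by estimating the mixture of effect sizes separately in each class. Those small effects could together carry much of the genetic variance, which would matter if the remainder were discarded, but all SNPs are being retained.

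The counts would be weak evidence about which variants are causal. Linkage disequilibrium extends a long way in Holsteins, so neighbouring markers can substitute for one another, and the number of tiny effects depends partly on the prior. The project makes no causal claim, though, and a marker that tracks a causal variant can serve perfectly well for ranking within the same population.

The main ways of producing a false advantage are also covered. The validation cows contribute to neither training nor annotation, so their records cannot have shaped the favoured class. Both models use the same data, and five chains with convergence checks make a sampling accident unlikely. Half sisters are not independent, but the paired bootstrap across sire families respects that clustering. Their relationship to the training cows is appropriate, since future candidates will have similar ties. Finally, the bias criterion guards against gaining accuracy at the cost of more inflated predictions.

If BayesRC meets the stated criteria, you can conclude with good confidence that it is the better of the two models for ranking this cooperative's heifers on protein yield. Adopt it with all SNPs retained, as planned.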